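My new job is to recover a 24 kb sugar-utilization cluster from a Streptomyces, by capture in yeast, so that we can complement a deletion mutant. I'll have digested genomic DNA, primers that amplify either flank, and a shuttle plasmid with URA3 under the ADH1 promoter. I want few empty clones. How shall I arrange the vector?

Two needs seem to compete for one spot: finding the target and rejecting empties. Stacking functions like that tends to shortchange whichever needs more room, so I should see whether they can be separated.

Between promoter and URA3 I'd have about 130 bp. Hooks that fit might catch nothing, probably from feeble recombination, leaving me no complementation test. Abandoning counter-selection would give mostly empties.

But only the cut has to be in that spot. I'll put a 1 kb arm upstream of the promoter and another downstream of URA3, ordered and oriented as in the genome, both from inside the restriction fragment. A short linker with a unique PmeI site goes between promoter and gene, and I'll cut there. Rejoining should kill the cell on 1 mg/ml 5-FOA, while capture removes the cassette. There's little evidence on yield, so I'll screen survivors for both ends and the middle.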